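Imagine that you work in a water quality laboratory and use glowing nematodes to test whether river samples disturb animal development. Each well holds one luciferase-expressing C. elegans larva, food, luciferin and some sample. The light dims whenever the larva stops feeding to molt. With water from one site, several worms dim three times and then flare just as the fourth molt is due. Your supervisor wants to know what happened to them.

You might answer that they burst and died. However, a flare replacing a dip can mark a molt in which the pharyngeal lining stays stuck. That link comes from mutant worms, so verify it here. Stop the run, collect the worms that flared and some that dimmed normally, and compare them under Nomarski optics. Old cuticle attached at the mouth means failed shedding, which you count as an attempted molt. Tissue forced through the vulva means bursting. Always take the animals from the wells, because worms raised on agar may never show the defect.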